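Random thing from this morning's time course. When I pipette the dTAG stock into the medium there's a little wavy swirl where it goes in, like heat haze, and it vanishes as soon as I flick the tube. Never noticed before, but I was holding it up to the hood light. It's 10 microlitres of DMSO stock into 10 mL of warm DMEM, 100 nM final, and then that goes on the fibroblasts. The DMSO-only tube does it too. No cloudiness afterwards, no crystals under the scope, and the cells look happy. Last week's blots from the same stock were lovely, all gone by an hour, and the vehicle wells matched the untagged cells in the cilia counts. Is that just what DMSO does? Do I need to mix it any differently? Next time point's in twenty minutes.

Yes, that's just what DMSO does. It has a higher refractive index than the medium, so it bends the light until the two mix, much like heat haze. Precipitation would leave cloudiness or specks, and your blots show that the compound is reaching the cells.

There's no need to mix differently. Just cap the tube and invert it a few times if a flick doesn't move the whole 10 mL, since DMSO is denser and sinks. You're at 0.1% DMSO with a well-behaved vehicle control, so go ahead with your next time point.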